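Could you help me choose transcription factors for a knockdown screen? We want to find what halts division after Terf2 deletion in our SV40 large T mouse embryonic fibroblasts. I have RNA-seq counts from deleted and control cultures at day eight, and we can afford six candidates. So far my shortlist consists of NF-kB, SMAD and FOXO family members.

Reserve a place for Trp53. Large T restrains its protein but leaves the gene, and with telomeres uncapped for days, these cells can still induce p53 targets and arrest. Treating them as null could exclude your strongest candidate.

Before ordering reagents, rank your genes from most induced to most repressed and test for Hallmark p53 enrichment. Expect Cdkn1a to be up, and check that Mdm2 and Gdf15 agree, since Cdkn1a has other regulators. If they do, put Trp53 first. Expression only suggests dependence, which your knockdown can then test.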